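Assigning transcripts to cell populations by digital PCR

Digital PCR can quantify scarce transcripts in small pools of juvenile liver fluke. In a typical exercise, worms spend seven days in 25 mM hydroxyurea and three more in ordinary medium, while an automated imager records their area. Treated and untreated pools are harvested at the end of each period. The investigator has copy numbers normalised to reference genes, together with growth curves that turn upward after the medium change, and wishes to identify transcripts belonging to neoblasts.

The only sign of recovery here is body area, which can rise while proliferation remains suppressed. Following this regimen, neoblast transcripts are predicted to be low even at the final harvest, so selecting for restored copy number would exclude them. Pulse parallel worms with EdU, assay nanos and argonaute, and divide all readouts by age-matched controls. Retain transcripts that stay depressed together with these indicators. Because the supporting evidence is sparse and covers only a short washout, verify the pattern in each experiment. Demand rebound only from regimens in which labelling demonstrably resumes.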